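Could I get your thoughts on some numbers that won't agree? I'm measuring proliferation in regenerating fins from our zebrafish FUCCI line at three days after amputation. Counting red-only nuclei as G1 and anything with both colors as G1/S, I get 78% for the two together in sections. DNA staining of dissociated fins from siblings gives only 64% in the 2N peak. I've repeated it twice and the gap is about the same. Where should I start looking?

Start with doublets in the DNA measurement. Two G1 cells stuck together read as 4N, and fins dissociate poorly, so this could reproducibly depress your 2N peak. Regate the existing files on DNA pulse area against width or height, and look at some suspension under a microscope. If there are clumps, add EDTA, filter through 40 µm mesh and run slowly, or switch to isolated nuclei.

If the gap survives, I'd check these in order:

- Your double positives may be beyond G1/S. Red can linger into S, so some will have left the 2N peak. See whether red only comes closer to 64%, bearing in mind that this explains the gap only if the double class is large.
- You may be missing cycling cells in sections. Dim green nuclei scored as red only, or dropped from the total, inflate G1. Recount against DAPI with a separate colorless class.
- The samples may contain different cells. Sections that include stump or lots of epidermis will be richer in G1 than a trimmed regenerate, and dissociation can lose cell types selectively. Match the regions.

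The most direct test is to run dissociated FUCCI regenerates with Hoechst and read color and DNA content in the same cells. If the percentages agree there, the problem is sampling or section scoring. If they don't, you'll see which color class lies beyond 2N.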